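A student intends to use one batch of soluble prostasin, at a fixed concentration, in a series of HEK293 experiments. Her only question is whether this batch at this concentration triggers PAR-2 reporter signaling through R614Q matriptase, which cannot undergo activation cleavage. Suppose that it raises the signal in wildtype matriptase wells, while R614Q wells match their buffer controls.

1. When does such a negative mislead?

It misleads when taken as proof that matriptase needs cleavage to function. In HEK293 cells, R614Q fails to respond to soluble prostasin but signals with coexpressed active, membrane-anchored prostasin and HAI-1.

2. Is the student drawing that inference?

No. She asks only about one preparation at one dose, which she tests directly, and the wildtype response confirms that the batch works.

3. What should she do?

She should record that this treatment triggers no detectable signaling through R614Q and proceed without a coexpression experiment.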